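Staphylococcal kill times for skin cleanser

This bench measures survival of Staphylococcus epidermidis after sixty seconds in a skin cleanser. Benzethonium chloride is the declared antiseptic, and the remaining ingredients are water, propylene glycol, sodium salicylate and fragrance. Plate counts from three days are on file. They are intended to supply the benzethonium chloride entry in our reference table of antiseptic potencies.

1. File the existing counts under the cleanser's name. Other ingredients can inhibit an antiseptic, making even reproducible results greatly understate its potency.
2. Flag salicylate, because aromatic anions can associate with cationic surfactants. Obtain both concentrations and compare them in mM, calculated as 10,000 × percent (w/v) / molecular weight.
3. Above all, run benzethonium chloride by itself and with each suspect restored, beside the cleanser. Equalize active concentration, pH, soil and exposure. A vehicle control helps, but cannot show suppression.
4. Quench on time and verify bacterial recovery, so that killing ends at sixty seconds.
5. Compute log10(control count / treated count) from equally processed samples. Weaker killing after an addition, beyond replicate spread, shows antagonism. If both plates are blank, repeat with shorter contact.
6. Recombine the ingredients. Failure to match the cleanser points to further interactions or a different active level.

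Enter the active-only value in the table. Salicylate is suspected by analogy with limited evidence that benzoate weakens cetylpyridinium chloride, and step 3 checks that suspicion.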